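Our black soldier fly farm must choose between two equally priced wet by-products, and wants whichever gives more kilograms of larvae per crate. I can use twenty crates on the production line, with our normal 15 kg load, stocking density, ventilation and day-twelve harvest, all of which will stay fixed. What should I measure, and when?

Weigh the crop at harvest. Admittedly, a late measurement can miss a brief event, as when monkey blood cells release their interferon before the experimenter traps it for staining. Bulk feeds likewise heat and cool on separate schedules, which misleads anyone who reads final growth as nutritional quality.

That error requires a claim about why the larvae grew, and you are asking only how much your line produces. Your crates may well get hot, but any resulting gain or loss belongs in that answer.

Assign ten crates at random to each by-product and run them normally. On day twelve, sieve and weigh the larvae from each crate, compare mean yields, and buy the feed that delivers more.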